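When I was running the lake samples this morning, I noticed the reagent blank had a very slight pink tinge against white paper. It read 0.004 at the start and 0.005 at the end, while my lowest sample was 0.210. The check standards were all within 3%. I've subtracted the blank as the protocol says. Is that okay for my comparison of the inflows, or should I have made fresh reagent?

Yes, that's fine, and you didn't need fresh reagent. A faint pink tinge is common with Griess reagents, which pick up traces of nitrite from water and air, and the eye is very good at spotting it against white paper.

Your own numbers show that the run was sound:

- The blank was only about 2% of your lowest sample, and you've subtracted it.
- The change of 0.001 is about 0.5% of that sample and is at the resolution of most instruments.
- Check standards within 3% show that the reagent and calibration were working properly.

Go ahead and compare the inflows. Using either blank reading or their mean will make no practical difference. If two inflows are within a few percent of each other, judge the gap against the scatter of your replicate samples, as you would for any run.

For next time, keep the reagent capped, cold and dark, and jot down the blank each day. Make a fresh batch when it reaches the protocol's storage limit, the blank climbs steadily or the checks start to fail.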